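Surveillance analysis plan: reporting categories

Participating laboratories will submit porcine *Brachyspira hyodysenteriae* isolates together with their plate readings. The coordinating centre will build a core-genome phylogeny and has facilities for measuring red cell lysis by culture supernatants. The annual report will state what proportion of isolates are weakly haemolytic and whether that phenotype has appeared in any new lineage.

The natural first choice is to confirm faint zones with supernatants matched at OD600 0.25. However, some strains look weak in both tests and reach full activity in denser culture. We will therefore also test at about 0.55, prioritising candidates outside the known weak subclade alongside one member. Only isolates clearly below the matched strong reference at both densities will count as weak. Those catching up will be reported as strong and density dependent, and those not retested as unresolved. Since 0.55 is a working value, rising activity will prompt later sampling.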